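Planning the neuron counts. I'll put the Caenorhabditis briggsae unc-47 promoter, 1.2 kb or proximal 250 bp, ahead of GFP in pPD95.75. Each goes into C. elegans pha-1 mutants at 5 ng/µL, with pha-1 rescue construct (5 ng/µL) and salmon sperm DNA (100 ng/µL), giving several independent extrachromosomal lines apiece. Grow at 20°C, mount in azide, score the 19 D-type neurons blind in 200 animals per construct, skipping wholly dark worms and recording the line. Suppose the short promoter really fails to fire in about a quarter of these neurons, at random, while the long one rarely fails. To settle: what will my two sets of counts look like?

The obvious expectation is that the long promoter gives counts bunched at or just below 19, while the short one gives a lower, wider distribution. If each neuron fires independently with probability 0.75, the mean is about 14 and the standard deviation about 1.9. Most animals would show 11 to 17 neurons, fewer than 1% would show all 19, and the missing cells would differ from worm to worm.

Array mosaicism could blur this, because a neuron that has lost or silenced the array looks just like one whose promoter failed. Selection for pha-1 does not guarantee retention in the D-type lineages, and skipping dark worms still leaves partial mosaics. To create or erase the difference, though, those losses would have to track the construct and amount to roughly four or five neurons per animal. Both constructs share the backbone, concentrations, marker and host, and the complex carrier DNA reduces repeat-driven silencing. One unusually unstable or low-copy array could mislead me, but I have several independent lines apiece and will compare them line by line. Mosaicism should just lower both means somewhat and add a tail of low counts to each.

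The obvious expectation holds. Long-promoter animals should mostly show about 18 or 19 neurons, and short-promoter animals should centre around 13 or 14 with a visibly broader spread, a gap that recurs across lines and is easily resolved with 200 animals each.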